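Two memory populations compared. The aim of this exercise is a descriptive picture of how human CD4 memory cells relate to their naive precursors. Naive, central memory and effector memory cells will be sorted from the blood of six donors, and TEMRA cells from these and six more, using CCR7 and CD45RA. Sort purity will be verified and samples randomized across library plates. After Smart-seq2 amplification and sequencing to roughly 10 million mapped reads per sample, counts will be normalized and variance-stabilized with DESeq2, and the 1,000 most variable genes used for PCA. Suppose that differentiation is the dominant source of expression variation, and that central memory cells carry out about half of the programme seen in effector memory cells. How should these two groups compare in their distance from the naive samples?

Distance in a PCA reflects expression differences along the directions of greatest variance. If differentiation dominates, the first component should largely track the loss of naive genes such as CCR7, SELL and LEF1 and the gain of memory and effector genes. A population that has made about half of those changes should lie about halfway along that direction.

The cutoff of 1,000 genes could in principle shape the picture. To reverse the order, however, it would have to favour a large programme peculiar to central memory cells while discarding much of the effector memory programme. Selection by variance instead enriches for the dominant differentiation signal. Using 500 or 5,000 genes should alter the spread and the percentage of variance explained, while leaving the order intact.

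The twelve TEMRA samples also carry extra weight in choosing the genes and axes. Their cytotoxic programme could rotate the first component and compress the other subsets along it. Effector memory cells share more of that programme than central memory cells do, so this would change the spacing without plausibly reversing it. Distances across several components would show any such compression.

Finally, variance-stabilized values are approximately logarithmic. Half the absolute induction of a gene is more than half its log change, whereas half the absolute repression is less. These effects partly offset each other, but an exact midpoint should not be expected.

Central memory samples should therefore lie closer to the naive samples than effector memory samples do, occupying an intermediate position at roughly half the effector memory displacement along the differentiation axis. This describes graded transcriptional similarity, without establishing that individual cells pass through central memory on the way to effector memory.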